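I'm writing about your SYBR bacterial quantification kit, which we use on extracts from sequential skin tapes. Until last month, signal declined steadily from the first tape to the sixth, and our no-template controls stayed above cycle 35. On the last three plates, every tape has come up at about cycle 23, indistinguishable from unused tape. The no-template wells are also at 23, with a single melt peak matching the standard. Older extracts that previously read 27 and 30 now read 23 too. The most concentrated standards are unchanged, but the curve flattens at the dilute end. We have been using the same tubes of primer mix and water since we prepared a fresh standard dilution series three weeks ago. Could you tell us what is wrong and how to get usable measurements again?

Your primer mix or water is most likely contaminated with standard DNA, probably introduced while preparing or using the new dilutions. That background reaches threshold at cycle 23, masking anything weaker while leaving concentrated standards unchanged. The matching melt peak argues against primer dimers.

Replace the water, primer mix and opened master mix. Clean the bench, racks and pipette exteriors with freshly diluted 10% bleach, rinse after ten minutes, and use new filter tips and plates.

Before running samples, test no-template wells with entirely fresh reagents. To identify the source, substitute each old reagent individually in separate wells. If the all-fresh wells still amplify early, try another room and borrowed pipettes, then new primer stocks or another kit lot.

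Once controls are back above cycle 35, make new standards and check for a linear curve with about 90 to 110% efficiency. Your older extracts should read near 27 and 30 again.

Discard the three plates' results, since background subtraction won't rescue them, and rerun those extracts with their unused-tape blanks. If the blanks stay high, or you eluted with the contaminated water, you may need new samples.

From now on, use single-use reagent aliquots and add standards last, in a separate area with their own pipette.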